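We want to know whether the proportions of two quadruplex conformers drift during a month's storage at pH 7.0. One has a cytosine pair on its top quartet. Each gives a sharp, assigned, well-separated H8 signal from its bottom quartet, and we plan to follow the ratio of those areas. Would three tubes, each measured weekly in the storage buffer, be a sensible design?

You are relying on NMR areas in a molecule with a titratable cap, and protons coming and going at such a site can flatten the signals around it. At your pH, a C•C pair can wipe out the adjoining quartet's four iminos, probably in just this way. Anyone totalling iminos could then miss a quartet and underestimate that conformer.

For this to bias your answer, though, the affected signals would have to enter the calculation. Yours uses two sharp aromatic lines from the opposite end, each representing one proton per molecule whether or not the top iminos are visible.

Go ahead with three tubes at pH 7.0. Include a starting measurement, keep the acquisition settings fixed, and plot each tube's H8 ratio against time.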